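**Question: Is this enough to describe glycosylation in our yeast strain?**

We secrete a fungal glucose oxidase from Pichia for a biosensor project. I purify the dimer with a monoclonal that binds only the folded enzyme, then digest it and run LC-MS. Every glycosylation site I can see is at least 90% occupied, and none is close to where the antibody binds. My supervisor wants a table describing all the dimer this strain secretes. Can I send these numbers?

**Best answer:** Those numbers describe the dimer your antibody caught. For the table your supervisor wants, measure enzyme purified by tag capture and size exclusion.

A conformation-dependent antibody can leave poorly glycosylated molecules behind, possibly because missing glycans accompany folding defects, although that explanation is unproven. Losing a molecule removes all its sites from your sample, so distance from the epitope is no protection. Occupancy can be inflated by around 20 percentage points or more, meaning your 90% could be 70% overall. Repeating the purification would repeat the selection.

Here is what to do.

1. Make a His-tagged version and grow at least two independent cultures.
2. Divide each supernatant. Put half over your antibody and half over nickel resin, exchanging the buffer as needed.
3. Run the nickel eluate through size exclusion and keep the dimer peak, since the tag also brings along monomers and aggregates. Check it on a native gel, bearing in mind that a dimer of the right size may still be misfolded.
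4. Digest and measure both halves the same way. For each site, calculate G/(G + U), where G and U are the glycosylated and unglycosylated peptide signals.
5. Ask whether the routes differ at each site by more than the cultures do. A mean across sites can bury a few large gaps.
6. Put the tag-purified values in the table as your estimate for secreted dimer, and state the route beside every number.

For an extra check, measure dimers from the antibody flow-through. If the column captures a fraction f of dimers, overall occupancy should equal f × bound occupancy + (1 − f) × unbound occupancy.

Please don't just subtract 20 points. Evidence for this effect is narrow, and an antibody obstructed by a glycan could even bias the other way. If the table is due today, title it "antibody-purified dimer" and note that vacancy in total secreted dimer may be considerably greater.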